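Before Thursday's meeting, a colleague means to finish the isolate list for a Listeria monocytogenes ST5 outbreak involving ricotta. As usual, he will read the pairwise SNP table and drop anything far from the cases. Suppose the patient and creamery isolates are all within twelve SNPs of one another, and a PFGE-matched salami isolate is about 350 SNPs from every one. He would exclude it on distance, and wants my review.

His reasoning is sound. Distance misleads when an unlinked isolate lies just a few alleles or SNPs from an outbreak, as close as members are to each other. That is when cutoffs, core genome UPGMA and minimum spanning trees can suggest false membership, and when neighbor joining with whole-genome confirmation earns its place. Here the nearest outbreak genome is some 350 SNPs away, against an internal spread of twelve. Distance alone separates such an isolate, whatever its PFGE pattern. He should drop the salami isolate and take the list to the meeting.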